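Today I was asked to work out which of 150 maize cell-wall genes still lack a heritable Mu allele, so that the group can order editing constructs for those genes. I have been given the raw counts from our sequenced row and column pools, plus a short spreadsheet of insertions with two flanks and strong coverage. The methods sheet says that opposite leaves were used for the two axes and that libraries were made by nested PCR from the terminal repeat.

The spreadsheet admits only strong, two-flank sites, which could have us editing genes we have already hit. Nested PCR recovers junctions very unevenly, even within one insertion, although each behaves consistently between pools. I will rebuild the list from raw counts, shifting reverse starts eight bases left, adding the ends and correcting for pool depth. Any site above low background in one row and one column counts, however faint or one-sided, because opposite leaves should rarely share somatic insertions. Sites shared across several rows and columns need genotyping. I will check rescued alleles in progeny before deciding which constructs to order.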